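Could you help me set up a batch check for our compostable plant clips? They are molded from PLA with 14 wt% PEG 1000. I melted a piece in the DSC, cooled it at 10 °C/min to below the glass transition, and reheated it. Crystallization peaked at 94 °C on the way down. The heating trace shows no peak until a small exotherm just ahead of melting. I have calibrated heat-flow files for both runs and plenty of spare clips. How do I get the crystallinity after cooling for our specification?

A quick calculation could put your specification too high by about 30% of its true value. The low peak and the exotherm both suggest α′ crystals, which have a smaller melting enthalpy than α. However, PEG lets α grow below 100 °C, and the exotherm can come from a little α′ that develops unnoticed during reheating. Each run needs its own assignment.

1. If possible, collect X-ray patterns after cooling and during reheating, watching for new α′ as low-angle shoulders on the α reflections. Otherwise, given your PEG level and lack of a cold-crystallization peak, state that you assume α from cooling and α′ for later gains.

2. Convert both runs to specific heat, with the blend's liquid heat capacity as the baseline.

3. Integrate the excess from the melt to each temperature and divide by the PLA mass fraction to get H(T). Verify that fraction, because PEG can exude at your loading.

4. Calculate the reference enthalpies in J/g, with T in °C:

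   Δhα(T) = 45.7 + 0.74T − 0.0011T²

   Δhα′(T) = 20.9 + 0.74T − 0.0011T²

5. Take the maximum of H(T)/Δhα(T) during cooling. This is Xα, your specification value. The apparent decline afterward is attributed to rigid amorphous material.

6. For reheating, keep Xα fixed and add Xα′(T) = [H(T) − XαΔhα(T)]/Δhα′(T). Beyond the exotherm, use H(T)/Δhα(T).

7. Confirm that both runs give the same H just above the glass transition. Also compare the exotherm with that of neat PLA, which releases roughly 1 J/g per ten percentage points of α′.

Name the calibration in your specification, since others give higher values. Direct evidence for low-temperature α covers very few conditions, so a diffraction pattern of your own grade, cooled the same way, is worth obtaining.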